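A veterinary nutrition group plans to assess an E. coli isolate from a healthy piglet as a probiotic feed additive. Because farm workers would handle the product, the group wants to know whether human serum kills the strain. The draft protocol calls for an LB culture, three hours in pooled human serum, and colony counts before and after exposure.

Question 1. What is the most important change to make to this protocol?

Answer. Add a culture in M9 with 0.5% glucose and 1 mM thiamine, and shake it beside the LB culture for 24 hours at 37 °C. LB alone can hide resistance. The probiotic E. coli Nissle 1917 dies in serum after LB, yet multiplies in it after M9 glucose, and it also resists when taken uncultured from the feces of mono-colonized mice.

Question 2. How should the cultures be tested?

Answer. Wash each in PBS and adjust it to 2 × 10⁷ cells/mL. Combine 25 µL with 75 µL of serum, and count colonies at zero and after three static hours at 37 °C. Include Nissle from both media. If it fails to switch from dying to growing, check the serum activity, inoculum and medium before accepting any killing.

Question 3. Suppose that the piglet isolate dies after LB but holds its numbers after M9. Does it pass?

Answer. It does not, because survival from either medium is enough for a flag. The group should record both outcomes and classify the isolate as potentially serum resistant.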